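PCR sizing is meant to find fruit flies in which a departing transposon has damaged a gene. It catches large deletions well. It also passes as normal some lines that lack detectable protein, possibly owing to small regulatory lesions, and staining for the protein is needed to reveal them.

Brightness masking is meant to find the brain in a functional scan. When EEG equipment darkens some cortex, the mask excludes it, and no later relaxation of the statistics restores it. Both methods reject atypical positives at the outset, so the loss shows only when someone looks by another route.

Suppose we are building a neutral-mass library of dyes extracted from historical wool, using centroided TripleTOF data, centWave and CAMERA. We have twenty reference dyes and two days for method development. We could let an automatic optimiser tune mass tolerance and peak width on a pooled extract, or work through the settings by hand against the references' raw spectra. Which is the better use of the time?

The first option adjusts some settings while leaving an initial gate untouched. Whatever that gate excludes stays excluded, however good the survivors look. Strong protonated ions resemble the large deletions, faint adducts and fragments resemble the darkened cortex, and raw spectra provide the independent view that staining gives the geneticist. With the optimiser alone, many dyes could be detected as single ions, get no mass from CAMERA, and be left out of the library.

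Work by hand. The gate is centWave's default prefilter, which requires three scans of intensity 100 or more and can remove most companion ions from centroided TripleTOF data. Tuning tolerance and width does little about it. Record each reference's co-eluting companions, start from `prefilter = c(0, 0)` and `snthresh = 6`, and raise these only as far as the recorded ions allow. Finally, compare annotations with and without `groupCorr`, choosing a correlation cutoff lenient enough to keep each dye with its companions.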